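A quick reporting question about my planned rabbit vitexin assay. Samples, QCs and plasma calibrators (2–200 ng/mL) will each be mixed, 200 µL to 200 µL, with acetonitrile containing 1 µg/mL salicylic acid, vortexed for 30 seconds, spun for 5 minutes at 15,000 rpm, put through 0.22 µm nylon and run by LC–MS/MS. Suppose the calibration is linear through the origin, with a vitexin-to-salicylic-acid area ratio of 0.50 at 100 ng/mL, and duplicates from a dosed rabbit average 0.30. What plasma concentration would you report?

Let's start with the slope. A ratio of 0.50 at 100 ng/mL gives us 0.005 per ng/mL, and we can apply that to the rabbit provided samples and calibrators behave alike. Both are plasma diluted equally with acetonitrile, so the twofold dilution is already built into the calibration.

We might wonder about the nylon, which can bind phenolic compounds and need not retain vitexin and salicylic acid equally. Here the extract is about 50% acetonitrile, which weakens binding, and the calibrators pass through the same filters, so a constant fractional loss cancels. Saturable binding large enough to matter would bend the low end of the curve or give a negative intercept, and we have a straight line through the origin.

We should also consider dietary salicylate, since extra internal standard in the rabbit's plasma would lower the ratio. Our spike is equivalent to 1,000 ng/mL of plasma, so this rabbit would need about 180 ng/mL more than the calibrator plasma to bias the result by 15%. For rabbits on similar feed and given no salicylate drugs, that large a difference is unlikely, and the internal standard areas we already collect would show it.

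So we divide 0.30 by 0.005 and report 60 ng/mL vitexin in plasma. That sits comfortably within the calibrated range and needs no further dilution correction.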